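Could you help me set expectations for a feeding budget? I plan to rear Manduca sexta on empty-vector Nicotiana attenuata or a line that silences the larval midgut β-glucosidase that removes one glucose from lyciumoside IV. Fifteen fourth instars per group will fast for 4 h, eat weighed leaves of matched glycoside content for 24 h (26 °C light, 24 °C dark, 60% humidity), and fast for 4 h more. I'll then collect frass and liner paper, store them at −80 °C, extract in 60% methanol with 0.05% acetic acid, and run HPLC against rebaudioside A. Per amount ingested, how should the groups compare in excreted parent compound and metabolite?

Let's follow the molecule. Lyciumoside IV enters the midgut, the glucosidase removes one glucose, and both compounds leave in frass. Silencing should shift that mixture towards the parent, provided our handling preserves it.

The weak point we should consider is frass sitting warm for up to a day, since residual gut enzyme or microbes could keep removing sugars. To erase the contrast, they would have to convert much of the parent in the silenced group or destroy most of the metabolite in both. But these glycosides are chemically fairly stable, pellets lose water at 60% humidity, and the carried-over enzyme is itself depleted by silencing. We might get a modest shift in amounts, but a lost or reversed difference is unlikely. Spiking fresh frass and comparing recovery at zero and 24 hours would put a number on it.

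Now we walk through the other steps. The fasts limit gut carryover at either end. The paper absorbs soluble material, but we extract it too. Freezing halts enzymes, methanol suppresses them, and 0.05% acetic acid is too mild to cleave these sugars appreciably. Rebaudioside A may give a different detector response, but that bias is shared by both groups.

The leaf does bring one accounting issue. It contains malonylated lyciumoside IV, which loses its malonyl groups in the alkaline gut and joins the parent pool. Omitting those forms could substantially inflate apparent recovery, though with matched leaves it would not reverse the comparison. We should count them in intake and work in moles.

So, per amount ingested, we expect silenced larvae to excrete more lyciumoside IV and less deglucosylated metabolite than empty-vector larvae. Some metabolite should remain because knockdown is partial, and the two changes need not balance exactly, since larvae may retain or otherwise transform some compound.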